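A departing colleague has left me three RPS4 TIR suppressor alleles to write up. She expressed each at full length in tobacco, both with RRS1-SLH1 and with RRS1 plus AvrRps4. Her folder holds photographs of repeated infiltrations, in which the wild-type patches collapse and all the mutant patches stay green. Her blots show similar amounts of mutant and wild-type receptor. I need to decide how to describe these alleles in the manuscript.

Could this assay have hidden anything that changes my conclusion? That worry arises when a TIR mutant still kills as part of the overexpressed pair, and then I would need to test the isolated domain before calling it functional. Here every mutant already fails, so there is no apparently normal allele to question. The controls worked, and the blots exclude poor accumulation. Loss of death in this format is sufficient, whatever a fragment might do. I will describe all three as impaired in cell death signaling and assemble the figure from her data.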